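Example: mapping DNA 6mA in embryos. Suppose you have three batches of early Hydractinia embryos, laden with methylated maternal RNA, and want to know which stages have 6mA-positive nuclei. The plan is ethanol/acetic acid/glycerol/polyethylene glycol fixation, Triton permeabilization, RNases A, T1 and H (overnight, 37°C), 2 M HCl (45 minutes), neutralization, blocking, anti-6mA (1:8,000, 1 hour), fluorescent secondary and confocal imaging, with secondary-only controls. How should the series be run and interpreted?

Let's follow the maternal RNA first, because our antibody recognises the methylated base in either nucleic acid. RNases A and T1 cut after pyrimidines and guanines, while H removes RNA from hybrids. None destroys the base, so the fragments must wash out. Here the fixative helps: ethanol and acetic acid precipitate without crosslinking, glycerol and PEG tether nothing, and Triton opens membranes. To fool us, RNA would have to survive overnight digestion, acid and washing, and remain concentrated in nuclei. Some cytoplasmic haze is plausible, but a convincing chromatin pattern is much less so.

Now the HCl. It exposes bases, but it also removes purines, including 6mA, and weakens DNA counterstaining. At room temperature we should expect partial loss, which matters most for faint nuclei. We therefore avoid warming, time it exactly, neutralize thoroughly and confirm that nuclei remain identifiable.

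So we can run the series as planned, processing all stages from each batch together with fixed confocal settings and comparable imaging depths. Secondary-only embryos measure autofluorescence and secondary binding but cannot identify the primary's target, so we also treat sibling embryos with DNase before the acid, alongside a buffer-only match. We score the fraction of nuclei above background and their intensity relative to nearby cytoplasm. Reproducible, DNase-sensitive nuclear staining after RNase marks a stage as 6mA-positive. An unstained stage, with visible nuclei and positive embryos in the same run, is below detection.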